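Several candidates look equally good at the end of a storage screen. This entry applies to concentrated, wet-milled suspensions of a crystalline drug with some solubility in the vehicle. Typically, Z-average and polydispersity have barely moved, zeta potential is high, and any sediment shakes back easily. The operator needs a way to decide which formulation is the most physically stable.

Do not break the tie by picking the smallest. Finer particles dissolve more readily and can feed large needles, particularly when warm, and all these readings can stay normal meanwhile. Inspect redispersed, undiluted samples under an optical microscope at 200× and 500×, both fresh and after ten days sealed at room temperature and 40 °C. Keep the slides wet. Discard any candidate showing needles longer than 2 µm, and rank only what is left. If everything fails, try milling less intensely and adding more steric polymer.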